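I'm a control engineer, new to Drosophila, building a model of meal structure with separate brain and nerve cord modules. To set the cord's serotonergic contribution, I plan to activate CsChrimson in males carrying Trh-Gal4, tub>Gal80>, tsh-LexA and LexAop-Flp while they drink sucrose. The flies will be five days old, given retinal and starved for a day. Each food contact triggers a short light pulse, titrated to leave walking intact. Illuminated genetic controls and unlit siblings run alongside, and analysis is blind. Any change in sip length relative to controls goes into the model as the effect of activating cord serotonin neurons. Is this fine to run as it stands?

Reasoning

The light could itself startle a fly or alter drinking, but your illuminated genetic controls cover that. Unlit siblings account for retinal and genotype, and titrating against walking makes gross motor disruption less likely. So a difference should reflect CsChrimson activation. What remains is where the activated cells are.

Your design uses tsh-LexA to make Flp, which cuts out Gal80 and lets Trh-Gal4 act. Although intended as a spatial gate, this is also a latch. The excision is permanent and inherited by daughter cells, so any lineage that expressed enough Flp at any point in development stays open. You are selecting Trh-Gal4 cells with a history of tsh-LexA activity or Flp leak, which can be a broader set than adult cord neurons.

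Could that extra set matter here? Teashirt marks trunk identity and is not exclusive to the cord. There are serotonergic neurons in the brain's feeding region and neurons supplying serotonin to the foregut, and even a few of these escaping repression could change swallowing or sip length while leaving walking normal. Your controls would not reveal this, because those cells would be activated only in the lit experimental flies. I cannot say that your particular stocks label them, but I consider it a real risk, and it would put the effect in the wrong module of your model.

I would therefore add one step before running it. Have a fly colleague image the fluorescent tag on CsChrimson in several five-day-old males of the exact genotype, covering brain, cord and foregut with its attached ganglia, and distinguishing cell bodies from fibers ascending from the cord. If the labeled cell bodies are confined to the cord, run as planned. Otherwise, tighten the targeting before assigning the effect to your cord module.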